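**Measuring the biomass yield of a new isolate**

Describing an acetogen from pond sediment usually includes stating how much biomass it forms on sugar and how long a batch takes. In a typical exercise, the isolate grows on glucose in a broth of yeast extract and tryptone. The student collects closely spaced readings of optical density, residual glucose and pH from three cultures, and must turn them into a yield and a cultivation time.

Most people would divide the biomass formed by the glucose used and attribute any slowing to acid. That yield may describe only the broth. Complex ingredients can supply too little trace metal, leaving cells to ferment all their sugar, reproducibly, with little further growth.

First plot glucose consumption per hour against time. An exponential rise followed by a sharp fall indicates carbon exhaustion. A long level stretch with glucose remaining calls for a nutrient test. From one preculture, inoculate plain broth and broths given single candidate nutrients, including 20 µM iron(II). Check any response with a second salt at equal metal concentration. Increase the effective nutrient until the level stretch disappears, and only then measure yield and time. If no addition helps, investigate pH and product inhibition.

The error can be large. In the similar medium YTF, iron shortage costs *Clostridium ljungdahlii* over a third of its biomass and roughly doubles its cultivation time. That estimate rests on one strain, so a new isolate needs its own test. Broths already containing trace metals may gain nothing.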